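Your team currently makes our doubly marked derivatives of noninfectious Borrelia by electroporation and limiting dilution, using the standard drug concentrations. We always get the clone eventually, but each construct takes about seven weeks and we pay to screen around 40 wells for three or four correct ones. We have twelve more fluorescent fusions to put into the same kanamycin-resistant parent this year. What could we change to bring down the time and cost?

The biggest saving is probably to stop screening so many wrong wells, since one correct in ten suggests weak selection or incorrect recombinants. I'd change these things:

- If the second drug is gentamicin, raise it to at least 80 µg/mL, keeping kanamycin at 200. The PflgB-aphI kanamycin cassette can let untransformed cells grow at the standard 40, while aacC1 transformants tolerate far more.
- Classify the last failures by PCR. If they lack the new marker, titrate the second drug against your parent at plating density, alongside a no-DNA control. If they have it, revisit the construct design.
- Plate in semisolid BSK with both drugs, giving colonies to pick in about two weeks.
- Screen by fluorescence or crude PCR before expanding, keeping two verified clones.
- Run four to six constructs together from one frozen batch of competent cells.

If native expression isn't essential, a shuttle vector usually transforms better than an integration construct. Pilot two fusions first, keeping limiting dilution as the backup. The gentamicin dose may vary with strain and medium, so check beforehand that it stops your parent.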